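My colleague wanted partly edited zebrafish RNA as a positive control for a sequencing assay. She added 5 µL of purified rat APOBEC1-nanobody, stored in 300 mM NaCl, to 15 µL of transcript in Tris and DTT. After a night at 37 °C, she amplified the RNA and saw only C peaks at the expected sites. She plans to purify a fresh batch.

The batch may be fine. Its storage buffer supplied 300 × 5/20 = 75 mM NaCl, enough to suppress this enzyme below Sanger detection. She should concentrate the protein so that about 1.2 µM enzyme leaves final NaCl near 20 mM, then repeat for 16 hours at 37 °C, since room temperature also inhibits it. T peaks near a quarter of the C+T signal would mean success. Because other labs report mixed results, she should check 20, 50, 75 and 150 mM alongside a no-enzyme control before replacing anything.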